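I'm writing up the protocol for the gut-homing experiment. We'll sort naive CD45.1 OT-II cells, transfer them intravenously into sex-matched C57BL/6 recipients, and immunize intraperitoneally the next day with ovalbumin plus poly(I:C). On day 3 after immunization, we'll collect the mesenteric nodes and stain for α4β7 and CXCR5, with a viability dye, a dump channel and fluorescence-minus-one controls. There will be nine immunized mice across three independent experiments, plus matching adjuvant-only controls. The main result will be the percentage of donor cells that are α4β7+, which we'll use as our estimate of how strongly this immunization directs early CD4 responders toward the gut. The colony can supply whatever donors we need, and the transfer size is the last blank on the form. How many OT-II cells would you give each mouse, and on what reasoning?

The transfer size will help determine the percentage you measure. A mouse normally has only tens to a few hundred naive CD4 cells for a given epitope. With a million OT-II cells, I'd expect competition for antigen and dendritic cells to change how far they divide and what they become. Since α4β7 induction depends on those contacts and tends to track division, you could get a very reproducible number that describes a crowded response.

The opposite risk is having too little to count. As rough planning figures, perhaps a tenth of the injected cells will settle in lymphoid tissue, and five to ten percent of those will be in the mesenteric nodes. Transferring 1,000 would leave only a handful there. Transferring 10,000 would leave 50 to 100, which might yield several hundred recorded events after three days of expansion and processing losses. With 300 events, the counting error on your percentage is at most about six points either way, which is workable with nine mice. The adjuvant-only cells won't expand, so expect only a coarse baseline from them.

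The responders also move. Intraperitoneal antigen primes cells in the spleen and mediastinal nodes too, and by day 3 some divided α4β7+ cells may be leaving the mesenteric nodes for blood and gut while CXCR5+ cells tend to stay. Because transfer size affects division, it may also affect who has left, so I wouldn't assume you could correct for a large transfer afterwards. Your early harvest should limit this, though the result still describes the cells present in those nodes that day.

Rejection is unlikely over four days with sex-matched congenic cells, and sorting naive cells largely excludes previously imprinted ones. Your staining controls will help with rare events, but they can't reveal competition.

I'd give each mouse 10,000 cells. That is still above the natural frequency, and I'm more confident about staying low than about the exact figure. Acquire the entire mesenteric sample, and confirm recovery in two or three pilot mice before committing the nine.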